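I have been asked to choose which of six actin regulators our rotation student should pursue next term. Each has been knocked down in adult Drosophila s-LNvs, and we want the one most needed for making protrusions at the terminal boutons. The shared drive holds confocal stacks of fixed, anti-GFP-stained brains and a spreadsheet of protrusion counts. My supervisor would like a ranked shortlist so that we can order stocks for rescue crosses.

A ranking taken straight from that spreadsheet could put the best gene last. Fixation removes the many slender filopodia on s-LNv boutons while leaving a convincing arbor. A knockdown that never made them could therefore resemble a control that lost them in the tube. Brighter staining or super-resolution cannot bring them back.

The order should wait for counts from unfixed tissue. I will raise knockdowns and controls with the same reporter, copy number and temperature, since membrane labels and temperature may themselves alter remodelling. Alternating genotypes within one narrow circadian window over several days, I will dissect each brain in saline and settle it on poly-lysine glass, posterior surface towards the objective. I will record native GFP at once, provisionally finishing within 15 minutes. Repeated pilot stacks will show whether beading or changing counts demand a shorter limit.

After blind scoring, I will rank genes by the reduction in filopodia per bouton relative to controls, with brains as replicates and totals per terminal alongside. The old stacks can still tell us about overall branching.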